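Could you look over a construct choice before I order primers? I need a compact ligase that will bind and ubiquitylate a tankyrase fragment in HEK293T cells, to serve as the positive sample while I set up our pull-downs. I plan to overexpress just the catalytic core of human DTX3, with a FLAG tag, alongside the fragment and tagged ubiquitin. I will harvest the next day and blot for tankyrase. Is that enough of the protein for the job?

A trimmed protein reports on everything that was cut away, so its failure cannot be blamed on any one missing domain. That matters for DTX2. Its bare core does not bind tankyrase in HEK293T cells, yet an overexpressed version lacking only the WWE domains both binds and modifies the fragment. Anyone calling those domains required from the core's failure would be wrong.

Your ligase is DTX3, however. It has no WWE domains, and its core binds and modifies tankyrase on its own. You need nothing more from a positive sample, so there is no reason to add flanking sequence or build a deletion series.

Transfect the core with the fragment and tagged ubiquitin, and include a parallel dish with empty vector in place of the ligase. Check expression in the input lysates. For binding, immunoprecipitate FLAG and blot for tankyrase. For modification, pull down the tagged ubiquitin from a separate sample and blot for tankyrase again. Judge both signals against the empty-vector dish. Order the primers for the core as you designed it.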